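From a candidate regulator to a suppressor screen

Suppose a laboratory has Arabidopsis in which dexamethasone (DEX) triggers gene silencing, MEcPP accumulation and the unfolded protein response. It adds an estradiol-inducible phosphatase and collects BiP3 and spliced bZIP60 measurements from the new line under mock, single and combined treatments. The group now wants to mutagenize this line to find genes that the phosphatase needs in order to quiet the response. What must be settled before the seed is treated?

The screen makes sense only if the phosphatase affects the response, and these measurements cannot establish that. Every plant induced to make the protein was also exposed to β-estradiol, which can weaken both markers in MEcPP-accumulating Arabidopsis that lack the estradiol-responsive XVE system altogether. Silencing, metabolite and protein checks can all pass while this happens. The laboratory could spend a year mapping genes for a response to the inducer.

The decisive control is the parental silencing line given both chemicals. It belongs in the first experiment, even at the expense of unstressed plants.

1. Find the smallest estradiol dose and briefest exposure that reliably produce the phosphatase. Treat established seedlings, since germination on estradiol can stunt even the parent.
2. Give DEX to four groups grown together: parent with estradiol's vehicle (1), parent with estradiol (2), phosphatase line with vehicle (3) and phosphatase line with estradiol (4). Match doses and timing. An empty-vector line in the silencing background can replace the parent and also accounts for XVE activation.
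3. Verify that silencing is similar throughout.
4. Calculate y = Ct(reference) − Ct(marker) for each biological replicate, and average within groups.
5. Estimate the chemical's log2 effect as y2 − y1 and the phosphatase's as (y4 − y3) − (y2 − y1).
6. Test the latter as the genotype × estradiol interaction in a two-way ANOVA, with a confidence interval.
7. Inspect y3 − y1 for signs of leaky expression or an insertion effect.

Equal declines in the two lines give no grounds for a screen. If estradiol leaves almost no response, compare independent constitutive overexpressors with the parent.

This layout presumes that DEX induction is established and says nothing about unstressed plants, so add vehicle-only and estradiol-only groups when space permits. The suppression rests on narrow evidence, and its mechanism and dose dependence are unknown. Groups 1 and 2 reveal its size under local conditions.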